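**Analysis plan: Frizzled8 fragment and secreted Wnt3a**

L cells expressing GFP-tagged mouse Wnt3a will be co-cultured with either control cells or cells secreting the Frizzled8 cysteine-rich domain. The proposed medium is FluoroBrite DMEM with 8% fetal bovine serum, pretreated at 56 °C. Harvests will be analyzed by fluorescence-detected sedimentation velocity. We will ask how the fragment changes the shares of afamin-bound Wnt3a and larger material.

**Culture amendment.** Both arms will instead receive unheated serum from one lot. Heated serum reduces the afamin complex, so the proposed medium would deplete one of our two outcomes even in the control arm.

**Measurement.** Medium will be run without detergent or concentration at 42,000 rpm and 20 °C. Medium from nonexpressing cells will identify background near 4.2 S. We will fit c(s) and calculate s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ), where η and ρ are measured viscosity and density, v̄ is partial specific volume, and w denotes water at 20 °C.

**Outcomes.** Areas near 7.0 S, from about 9.6 S upward, and under any new peaks will be divided by the total. Controls should have roughly a third in the afamin complex and half in large assemblies, which remain capable of signaling.

**Interpretation.** The fragment is expected to reduce large assemblies and yield smaller complexes. It might either dismantle assemblies or capture newly secreted Wnt3a, so we will report any shift as redistribution during co-culture.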